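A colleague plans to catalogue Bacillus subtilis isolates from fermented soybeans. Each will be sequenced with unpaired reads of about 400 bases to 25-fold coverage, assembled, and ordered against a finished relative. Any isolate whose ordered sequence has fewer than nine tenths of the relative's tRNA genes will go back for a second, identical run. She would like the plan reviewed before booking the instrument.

The rerun rule risks paying for sequence that changes nothing. Similar E. coli K-12 drafts, assembled with Newbler and ordered with SynMap, show about half the reference's tRNA genes from 10-fold to 50-fold coverage. Almost all those missing belong to tRNA clusters and rRNA operons at contig breaks. Bacillus needs its own figure. She should scan the relative, all contigs and the ordered sequence with one predictor and fixed settings, then align them and tally by locus. If the losses fall at repeat breaks, she should retain unplaced contigs, reset the target from that comparison and drop the rule.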